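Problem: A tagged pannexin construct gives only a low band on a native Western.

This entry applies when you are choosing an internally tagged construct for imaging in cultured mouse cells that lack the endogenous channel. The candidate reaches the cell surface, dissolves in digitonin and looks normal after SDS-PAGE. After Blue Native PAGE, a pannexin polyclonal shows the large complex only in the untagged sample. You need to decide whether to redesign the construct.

Keep the construct until you have checked detection. The insertion and adjacent subunits may together deprive a polyclonal of its binding sites on the complex while smaller forms stay visible. Load one lysate on two native gels and probe for pannexin and tag separately, optimizing each dilution. Measure channel currents against untagged and empty-vector controls, since tag antibodies can miss complexes as well. Any specific full-size band demonstrates some assembly, and retained current without one leaves the question open. Blame assembly or stability when both probes find only small forms and currents change accordingly.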